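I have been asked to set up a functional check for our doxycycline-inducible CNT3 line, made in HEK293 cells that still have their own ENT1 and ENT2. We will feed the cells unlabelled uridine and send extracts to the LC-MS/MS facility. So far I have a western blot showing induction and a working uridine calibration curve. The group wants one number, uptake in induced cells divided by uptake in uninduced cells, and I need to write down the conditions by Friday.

My instinct is to shut both ENTs with dipyridamole, but that could spoil the very number I need. The instrument measures all unchanged uridine left in the cells, including their own. Dipyridamole can roughly double the induced signal while raising the control about fourfold, so I could lose half my ratio. Trapped uridine is a plausible but untested explanation. Nitrobenzylthioinosine (NBMPR) at 50 nM blocks ENT1 and tends to keep controls low, so it is my starting choice, with no inhibitor close behind. That expectation rests on one cell system, so I will check it.

1. I will make buffer with 125 mM NaCl, 25 mM HEPES-NaOH (pH 7.4), 5.6 mM glucose, 4.8 mM KCl, and 1.2 mM each of KH₂PO₄, CaCl₂ and MgSO₄.
2. I will grow induced and uninduced cells on polyornithine-coated 60 mm dishes and equilibrate them in 4 mL buffer for at least 20 minutes at 37 °C.
3. I will replace this with 2 mL warm buffer containing 10 µM uridine and either no inhibitor, 50 nM NBMPR or 5 µM dipyridamole. Each condition gets triplicates and its own uridine-free blanks.
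4. After 10 minutes, I will wash four times with 4 mL ice-cold buffer and lyse in 1 mL methanol. Parallel dishes will give protein, so I can report pmol/min/mg.
5. I will choose the condition with the best induced/uninduced ratio, even if another gives a bigger difference.

A blank that rises with inhibitor would suggest retained endogenous uridine. I will show blanks separately, because they can be half the control signal and subtracting them makes the ratio unstable. Our own known-good batches will set the pass mark.

If we ever change substrate, I must compare again. With gemcitabine, dipyridamole need not raise the control and can be the best choice.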